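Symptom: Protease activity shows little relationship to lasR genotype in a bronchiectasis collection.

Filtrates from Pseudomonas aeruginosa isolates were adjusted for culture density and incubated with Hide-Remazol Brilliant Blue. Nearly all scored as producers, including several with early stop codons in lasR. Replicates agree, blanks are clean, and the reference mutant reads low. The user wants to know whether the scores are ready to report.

This pattern can arise because some lasR mutants keep digesting hide despite losing most casein and elastin activity. The reason is unconfirmed, and a low reference mutant does not exclude it in other strains. Before reporting, retest the filtrates on skim milk agar and Elastin-Congo Red. With genotypes concealed, place each cutoff between proficient and deficient controls, ideally including clinical pairs. Score isolates as reduced when both activities are low and intact when both remain, and repeat split results. Never use the hide score to reverse a reduced call.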